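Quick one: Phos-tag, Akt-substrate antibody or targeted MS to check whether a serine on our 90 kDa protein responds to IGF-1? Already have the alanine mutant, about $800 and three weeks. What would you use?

I'd use the Akt-substrate antibody, provided your serine fits the motif, with arginines at minus 3 and ideally minus 5. It fits your budget and deadline, and the mutant supplies the specificity control.

Serum-starve cells expressing wild type or mutant for 4 hours to overnight, then give 50 to 100 ng/mL IGF-1 for 15 minutes, alongside untreated controls. Add a wild-type sample pretreated with 1 µM MK-2206 for an hour, plus an empty-vector control. Lyse with phosphatase inhibitors and immunoprecipitate first, because lysates contain many Akt substrates. Blot with the antibody at about 1:1,000 in BSA, normalize to recovered protein, and check phospho-Akt in the inputs.

An induced band that disappears in the mutant, across three experiments, is good evidence that the serine responds. A band that persists, even weakened, suggests additional sites and doesn't rule yours out, since the antibody can also bind sites lacking the minus 5 arginine. No signal could just mean the antibody doesn't recognize yours.

Choose Phos-tag if the motif is a poor match, the first blot is blank or the mutant keeps the band. Start with a 6% gel, 25 to 50 µM Phos-tag and EDTA-free samples, then wash the gel in EDTA before transfer. Shifts at 90 kDa can take some optimizing.

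Targeted MS gives the most direct evidence, but assay development could consume all your money and time. Freeze spare immunoprecipitates in case you need it later.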